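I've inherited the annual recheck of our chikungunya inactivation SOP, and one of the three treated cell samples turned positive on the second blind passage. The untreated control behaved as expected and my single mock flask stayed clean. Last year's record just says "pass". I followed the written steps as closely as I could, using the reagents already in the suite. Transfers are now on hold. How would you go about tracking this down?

Treat it as incomplete inactivation, since late positivity fits a few survivors. Keep the hold, and have biosafety trace material already released.

- Check reagents first, particularly age, storage and concentration. Save the old bottles and get fresh ones.
- Compare cell numbers, residual liquid, mixing, time and temperature with the original validation. Clumps and oversized pellets protect virus.
- Check that the original validation used infected cells. Even a harsh lysis reagent that inactivates free virus may leave cell samples infectious, particularly without heat.
- Consider cross-contamination, which one clean mock can't exclude. Confirm the positive is replicating chikungunya by immunostaining or rising RNA.

Ask last year's operator for raw data and unwritten steps. Then compare old and fresh reagents at maximum permitted cell load, at least in triplicate, interspersing mocks and handling positives last.

Failure only with old reagent implicates the bottle, while positive mocks implicate handling. Otherwise, strengthen and revalidate the SOP, because one clean repeat doesn't erase this failure.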